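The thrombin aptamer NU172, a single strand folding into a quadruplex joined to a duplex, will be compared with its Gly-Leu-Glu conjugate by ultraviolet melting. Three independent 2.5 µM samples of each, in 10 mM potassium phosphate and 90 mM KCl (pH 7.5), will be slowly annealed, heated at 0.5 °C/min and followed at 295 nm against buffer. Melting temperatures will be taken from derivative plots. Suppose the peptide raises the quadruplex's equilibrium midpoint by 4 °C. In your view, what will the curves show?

If I imagine getting the wrong shift despite clean blanks and three agreeing samples, I need an error that every sample would reproduce. Working backwards from the derivative peak, I first reach the heating ramp. A heating-only experiment cannot reveal whether unfolding lags behind temperature, and if the peptide changed that lag, a kinetic difference could pass for a change in stability.

How slow would the molecule have to be? At 0.5 °C per minute, a one-degree lag requires a relaxation time of about two minutes, and erasing the shift requires the two molecules to differ by roughly eight minutes. That can happen with multistranded or very stable quadruplexes. NU172, however, is a short intramolecular fold with two G-tetrads, which should relax within seconds or so near its midpoint in about 100 mM potassium. I'd expect a lag of a fraction of a degree, mostly shared by both molecules. A cooling scan would confirm this cheaply.

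One step further back, I ask whether the signal belongs to the right structure. The duplex also melts, and could skew the derivative. At 295 nm, though, the change is dominated by loss of G-tetrad stacking, with a much smaller contribution from the duplex. Gly-Leu-Glu has no aromatic side chain to absorb there. The amplitude at 2.5 µM will be modest, roughly a few hundredths of an absorbance unit in a 1 cm cell, but sufficient to locate the transition with the same light smoothing for both. Neither effect is likely to conceal four degrees.

I therefore expect both curves to show a sigmoidal fall in absorbance at 295 nm on heating, with the conjugate's transition displaced about 4 °C higher. The minimum in dA/dT should move by the same amount, to within roughly a degree, and will fairly reflect the quadruplex's greater thermal stability.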